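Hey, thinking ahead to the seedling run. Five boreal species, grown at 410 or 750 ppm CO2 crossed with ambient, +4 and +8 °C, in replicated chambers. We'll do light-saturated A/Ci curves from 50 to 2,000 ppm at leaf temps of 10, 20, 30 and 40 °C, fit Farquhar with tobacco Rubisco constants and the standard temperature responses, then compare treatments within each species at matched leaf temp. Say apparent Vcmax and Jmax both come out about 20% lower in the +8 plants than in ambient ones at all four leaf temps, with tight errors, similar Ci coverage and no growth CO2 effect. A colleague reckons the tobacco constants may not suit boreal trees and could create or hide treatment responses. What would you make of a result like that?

I first ask what the tobacco constants would have to do to produce that gap. They may well be wrong for these trees, biasing absolute capacities and their temperature responses. But within a species, at the same leaf temperature and over similar Ci, both groups get nearly the same error, which largely cancels in the ratio. Warming would have to change Rubisco's kinetics enough to mimic a 20% loss at all four temperatures. Even that wouldn't explain Jmax, which at high CO2 depends only weakly on those constants.

Next I picture a leaf going from its chamber into the cuvette and sitting through a long curve. A +8 leaf feels 10 °C as a sharper chill, while an ambient leaf is more likely to suffer Rubisco deactivation at 40 °C. If those shocks drove the result, the gap should shrink or reverse across the range. Instead it holds even at 20 and 30 °C, where both are fairly comfortable. The leaf's protein investment, built over weeks, will barely change during measurement.

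Could the warm-grown chloroplasts simply be receiving less CO2? Ordinary stomatal closure is already accounted for by using Ci. Lower mesophyll conductance could depress apparent Vcmax, but would affect Jmax much less as CO2 approaches saturation. Equal falls in both make that an unlikely main cause.

I'd read this as a real reduction of about 20% in photosynthetic capacity per leaf area after growth at +8 °C, with no detectable acclimation to growth CO2. The balance of Jmax to Vcmax is preserved, and the temperature response is scaled down with no evident shift in its optimum. Less photosynthetic machinery per area is the likeliest explanation, which leaf nitrogen, mass per area and Rubisco content could explore. I'd keep calling the absolute values apparent and stand by the treatment comparison.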